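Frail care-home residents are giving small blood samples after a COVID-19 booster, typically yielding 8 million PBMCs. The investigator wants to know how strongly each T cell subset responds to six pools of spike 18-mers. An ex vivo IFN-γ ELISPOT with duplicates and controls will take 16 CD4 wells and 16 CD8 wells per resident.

**1. Which separation makes these samples go far enough?**

Put all the cells through a single anti-CD8 Dynabead selection. Use the unbound fraction for CD4 responses and the washed, bead-coated cells for CD8 responses. The latter need no extra antigen-presenting cells and roughly match CD4-depleted PBMCs. Bring each fraction to 1.6 ml and plate 100 µl, obtaining 16 wells that each represent 500,000 original PBMCs. Two conventional depletions would demand twice the blood.

**2. Would capturing CD4 cells work equally well?**

It probably would not. Expect bead-bound CD4 cells to show only around a third of their response, possibly because they have lost their accessory cells.

**3. How much peptide belongs in the wells?**

Use 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4 during the 24-hour incubation. CD8 responses to long peptides can disappear at the lower concentration, while the higher one can shrink CD4 counts about threefold. Both CD4 loss estimates rest on little evidence, so try a dose series with matched DMSO in a few responsive volunteers first.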